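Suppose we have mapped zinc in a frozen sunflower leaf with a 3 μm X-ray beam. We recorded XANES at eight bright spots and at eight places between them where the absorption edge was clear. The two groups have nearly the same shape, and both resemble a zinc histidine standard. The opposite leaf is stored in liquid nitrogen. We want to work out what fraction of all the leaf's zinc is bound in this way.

Signal scales with zinc, so clear spectra favor enriched places, even between spots. Both groups may therefore miss dilute tissue.

Let w be the sampled intensity range's share of background-subtracted map counts, and f its histidine fraction. Amounts add, giving

f_bulk = w × f + (1 − w) × f_rest.

Agreement between groups constrains only f. Since f_rest can run from zero to one, f_bulk remains uncertain across a width of 1 − w, and another ligand could dominate.

Therefore, measure broad-beam XANES on the stored leaf, still frozen, compare it with the spots using identical standards, and report the bulk fraction.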